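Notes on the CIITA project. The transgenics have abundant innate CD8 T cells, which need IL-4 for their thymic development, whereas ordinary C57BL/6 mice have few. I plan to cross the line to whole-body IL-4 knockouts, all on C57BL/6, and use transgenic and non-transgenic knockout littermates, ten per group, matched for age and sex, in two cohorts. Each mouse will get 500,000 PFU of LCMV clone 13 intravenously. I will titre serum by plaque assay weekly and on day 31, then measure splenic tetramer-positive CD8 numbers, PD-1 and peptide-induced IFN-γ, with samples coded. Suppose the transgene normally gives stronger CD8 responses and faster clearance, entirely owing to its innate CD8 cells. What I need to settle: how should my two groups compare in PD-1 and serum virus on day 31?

Without IL-4, the transgenics should fail to develop their expanded innate CD8 population. The non-transgenic littermates have few such cells to begin with, so the cross removes the one difference that, on my assumption, accounts for the transgene's advantage.

Could losing IL-4 everywhere change virus control for other reasons, such as weaker antibody help? It would reduce IgG1 and IgE, but control of LCMV rests mainly on CD8 cells, CD4 help, IL-21 and antibody dominated by IgG2c, with neutralizing activity usually appearing late. More importantly, both groups lack IL-4, so any general effect falls on both. To separate them, the transgene would need some additional route to protection, which the premise excludes. The comparison therefore holds.

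Both groups should respond much like ordinary C57BL/6 mice given clone 13. Intravenous infection generally produces viraemia lasting weeks, and continued antigen exposure keeps PD-1 high on virus-specific CD8 cells while blunting their IFN-γ response. At 500,000 PFU, somewhat below the usual two million, titres may be falling by day 31 and some mice may have cleared, but this should not track with genotype. Tetramer-positive numbers and weekly titre curves should also overlap.

On day 31, I expect the transgenic and non-transgenic knockouts to have similarly high PD-1 and similar serum virus titres, probably still detectable in most mice, with the transgene's usual advantage gone.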